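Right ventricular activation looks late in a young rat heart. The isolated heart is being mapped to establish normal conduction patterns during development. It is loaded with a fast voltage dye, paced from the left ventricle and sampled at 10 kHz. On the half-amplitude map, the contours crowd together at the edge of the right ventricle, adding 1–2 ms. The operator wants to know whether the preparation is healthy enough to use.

Most people first check perfusion and average more beats. Neither removes a timing bias that repeats on every beat. In mice, the thin right wall often gives a quick rise followed by a slow one, probably from the septum behind it, and the added amplitude makes half-amplitude times roughly 2 ms late. The evidence is slim even in mice, so test whether this applies to your rat.

1. Display minimally filtered upstrokes from both sides of the crowded contours. If all rise uniformly, keep the map and investigate the tissue.
2. If the late sites have two phases, retime the whole map at the peak Savitzky–Golay derivative. Use the shortest stable window, and verify that the peak lies in the first phase.
3. Recalculate the lag. Shrinkage shows that it depends on the timing rule, and about half of an artifact may survive.
4. Compare the optical times with the steepest downstrokes of local unipolar electrograms.

Without electrodes, keep both timings, and do not reject a heart solely for a small lag at two-phase sites.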